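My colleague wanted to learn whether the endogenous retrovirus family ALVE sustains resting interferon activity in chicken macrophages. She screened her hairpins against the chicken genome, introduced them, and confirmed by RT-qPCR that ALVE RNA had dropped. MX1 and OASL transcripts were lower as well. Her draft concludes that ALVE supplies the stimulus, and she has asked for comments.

Screening sequences and confirming knockdown is customary, but leaves other retroviral families unmeasured. They might also decline if weaker interferon or NF-κB signaling quiets their promoters. This possibility is unestablished in chickens and needs checking.

She should quantify roughly five other families expressed in these macrophages, including some unrelated to ALVE, for each hairpin. Using 2^(−ΔΔCt), normalized to reference genes and non-targeting controls, she can call a family spared only if its confidence interval excludes a meaningful reduction. If others drop, her conclusion should credit reduced expression of multiple families following ALVE targeting.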